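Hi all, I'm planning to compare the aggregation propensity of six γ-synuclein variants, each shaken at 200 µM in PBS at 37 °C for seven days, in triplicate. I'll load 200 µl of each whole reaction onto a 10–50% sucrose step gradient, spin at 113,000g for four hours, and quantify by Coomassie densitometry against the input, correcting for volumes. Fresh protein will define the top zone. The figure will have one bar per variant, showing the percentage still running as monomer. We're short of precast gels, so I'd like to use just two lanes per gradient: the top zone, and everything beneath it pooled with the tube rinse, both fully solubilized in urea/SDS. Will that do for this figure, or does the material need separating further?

We need one number per gradient, the share of the input that stays where fresh protein runs, so let's see what could distort it. During shaking, protein can become oligomers, fibrils or a film on the vessel. Loading the whole reaction avoids discarding aggregates in a clearing spin, and the input lanes would expose a large loss to the vessel or to proteolysis, since every variant starts at 200 µM.

In the gradient, large oligomers move into the sucrose, while fibrils collect at interfaces or pellet. Separating those would tell us what kind of aggregate formed, but they all count the same way in this figure. Pooling them with the rinse loses nothing we need, and lets us see whether top plus bottom accounts for the input.

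What else could stay at the top? The monomer is small and disordered, typically around 1 S, so it will move only a millimeter or two in this spin. Dimers and other very small oligomers, if present, could overlap it, and loose assemblies could dissociate on the way. Cutting the lower material into more fractions would fix neither. This limits what “running as monomer” means, but it remains a fair operational measure across variants.

Then we reach the gel. Aggregates stuck in the wells would be undercounted, but full solubilization in urea/SDS deals with that. The pooled fraction will be dilute, yet our bar comes from the top zone and input, and at roughly 2.7 mg/ml starting protein, assuming 13.3 kDa, we have ample material for Coomassie. Comparing each variant with its own input also cancels differences in staining.

I am confident that two lanes per gradient will do, so we can go ahead without further separation. In the legend, we should define the monomer zone as material sedimenting like fresh protein, which may include very small oligomers.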